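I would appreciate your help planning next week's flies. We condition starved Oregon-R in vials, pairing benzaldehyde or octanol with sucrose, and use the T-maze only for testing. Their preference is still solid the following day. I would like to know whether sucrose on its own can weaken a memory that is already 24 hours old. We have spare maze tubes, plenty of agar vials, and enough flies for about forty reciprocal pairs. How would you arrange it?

Use the agar vials, made up just like those your flies starve in. You might expect to need the maze tubes as a contrast with training, but sugar given there leaves the preference standing. Housing vials do the job even when conditioning also took place in vials.

Take fresh ones that have never held odorant, and add none. Even an unrelated new odor shields the memory during the meal.

At 24 hours, give one group five minutes with a dried sucrose liner, a second five minutes with a plain liner, and a third five minutes on ordinary food. Rotate the handling order, return everyone to plain agar, and test at 27 hours. Score correct minus incorrect choices over total flies, averaging each reciprocal pair, with ten pairs per group. Only the sucrose group should fall, and I would call that reduced expression rather than erasure.

Since all this rests on one laboratory's work, spend your last ten pairs on sucrose in maze tubes to check the container effect yourself.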